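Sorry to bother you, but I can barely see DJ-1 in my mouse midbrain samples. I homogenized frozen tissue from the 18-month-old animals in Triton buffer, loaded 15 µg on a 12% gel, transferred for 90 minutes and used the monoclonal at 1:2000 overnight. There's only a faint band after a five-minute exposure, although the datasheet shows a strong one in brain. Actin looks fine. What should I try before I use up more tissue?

I'd suspect the transfer first. DJ-1 is abundant and Triton-soluble, but at about 20 kDa it can pass through the membrane while actin stays put. Rerun leftover lysate onto 0.2 µm PVDF with 20% methanol and no SDS, for 45 to 60 minutes at 100 V if you use a tank. Put a second membrane behind it, as signal there confirms blow-through.

The other good candidate is the antibody, since some monoclonals strongly prefer human DJ-1. Check which species the datasheet's brain sample came from, and run a human cell lysate beside yours. A strong human band with a weak mouse one calls for an antibody validated in knockout mouse tissue.

If both remain faint, load 30 µg and try 1:500 with fresh secondary and ECL. You can test that antibody dilution on your existing membrane first.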